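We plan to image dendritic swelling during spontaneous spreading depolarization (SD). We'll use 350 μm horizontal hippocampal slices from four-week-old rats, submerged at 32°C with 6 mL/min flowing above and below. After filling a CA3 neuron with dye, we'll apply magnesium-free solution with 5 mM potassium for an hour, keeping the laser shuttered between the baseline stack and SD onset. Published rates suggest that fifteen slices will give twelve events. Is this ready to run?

Photodamage is the usual concern in an hour of imaging, but your shutter keeps exposure brief. I'm more concerned that you are waiting for an event to arise unprompted, at a rate taken from elsewhere. Such a rate belongs to the animal and apparatus as much as to the recipe, and the same stimulus can push another preparation into a different response altogether.

Here, about 80% is the figure for mouse slices with two-sided flow. Submerged rat slices give seizure-like events about three times in four, but little or no SD, even from young animals. Mouse slices may keep more circuitry at equal thickness, though that is unproven. You could fill fifteen cells and never open the shutter again.

Species and chamber largely decide whether this solution yields SD, so change the preparation before starting. If SD must be spontaneous, use mice and keep both flows, since flow above alone cuts the yield to about 20%. Stay in CA3 and wait the whole hour, as first events take about 35 minutes. If you need rats under that objective, trigger SD with focal potassium and report it as evoked.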